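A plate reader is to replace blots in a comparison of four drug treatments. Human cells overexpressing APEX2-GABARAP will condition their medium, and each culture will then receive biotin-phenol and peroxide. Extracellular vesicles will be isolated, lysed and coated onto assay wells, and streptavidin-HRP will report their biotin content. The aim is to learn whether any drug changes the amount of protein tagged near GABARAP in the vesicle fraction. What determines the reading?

Write the reading as S = B + kPf. Here B is background, including naturally biotinylated protein, k is the detector response, P is the amount of protein near the enzyme, and f is the fraction of it that gets labelled. S carries information about P only when f is appreciably above zero.

Cells and vesicles each have their own f. In HEK293 cultures with this fusion, dosing the conditioned medium labels the cells but gives no detectable vesicle biotinylation. That shortfall precedes detection, so with a plate reader you should likewise assume that S is roughly B, whatever the drugs do to P.

The vesicles may be too small and dilute, or serum, medium and cells may consume reagents or quench radicals. Pelleting counters either cause, and it yields visible labelling.

The procedure follows. Collect each medium before dosing, clear it, concentrate it tenfold and precipitate with polymer. Label the intact pellets with biotin-phenol and H2O2 away from the cells, then quench and lyse. Estimate B from matched no-peroxide pellets, and compare S − B across the four drugs at equal protein loads.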